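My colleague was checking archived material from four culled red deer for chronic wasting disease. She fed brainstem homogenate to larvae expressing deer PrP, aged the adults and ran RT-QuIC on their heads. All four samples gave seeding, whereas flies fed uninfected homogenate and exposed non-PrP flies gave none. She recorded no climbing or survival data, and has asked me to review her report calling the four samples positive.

Her reading is sound. Fly-head RT-QuIC misleads when larvae have eaten blood or a blood fraction, because those flies can lose climbing ability and die early without detectable seeding. These larvae ate brainstem, and infected brain does produce seeding in PrP flies, so she chose an appropriate readout. The uninfected control argues against spontaneous reactions, and the negative non-PrP flies argue against leftover inoculum. She can report all four samples as positive for seeding activity, with no need to repeat the work for climbing or survival measurements.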